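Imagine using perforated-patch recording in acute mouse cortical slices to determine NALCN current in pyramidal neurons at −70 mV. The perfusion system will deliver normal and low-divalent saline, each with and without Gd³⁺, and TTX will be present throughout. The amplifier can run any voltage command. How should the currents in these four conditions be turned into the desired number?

Subtracting normal from low-divalent current removes whatever is unchanged by divalents. Subtracting the same difference in Gd³⁺ leaves D(V), which contains everything sensitive to both treatments. For ohmic NALCN reversing at 0 mV,

D(V) = gV + X(V),

where X represents all other contributions. Reading NALCN directly at rest assumes X is negligible, in which case D would head linearly toward zero at 0 mV.

In cultured mouse neocortical neurons, D instead reverses near −60 mV, possibly because outward X cancels NALCN. Slices remain an open case, so measure D using 50 ms steps from −100 to −50 mV.

If X is negligible at −100 mV, then g = D(−100)/(−100 mV), and

I(−70) ≈ 0.7 × D(−100).

Inward X would inflate this estimate, and conductance lost with hyperpolarization would reduce it, so it is no upper bound. The assumptions predict flat D/V and no inward decay at the most negative steps. Failure of either leaves it unresolved.

With stable seals and genetic confirmation, use D(−70) if D is linear toward 0 mV, and report both values if it is mixed.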